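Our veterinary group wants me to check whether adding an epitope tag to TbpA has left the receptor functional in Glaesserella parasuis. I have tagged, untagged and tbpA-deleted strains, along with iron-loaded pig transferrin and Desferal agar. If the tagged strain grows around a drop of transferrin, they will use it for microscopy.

Most people would pick the weakest Desferal dose that clears the background and look for a patch. A dead receptor could pass that test, since other transporters may capture iron released at the spot. I will instead run all three strains over several doses and judge the tag only where the deletion fails on transferrin and the untagged strain flourishes. I have no established cutoff for this species, so those controls must set it. If the tagged strain matches the untagged one at both ends of that window, I will clear it for imaging.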